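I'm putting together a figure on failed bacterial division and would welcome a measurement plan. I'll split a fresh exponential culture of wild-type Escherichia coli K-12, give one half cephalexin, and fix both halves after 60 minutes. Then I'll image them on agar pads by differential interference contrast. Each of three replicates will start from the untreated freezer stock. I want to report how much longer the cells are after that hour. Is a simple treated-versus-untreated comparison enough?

Yes. Culture history becomes a concern when a defective strain is propagated before anyone measures it. A Campylobacter jejuni amiA deletion, for instance, loses its longest chains over repeated restreaks, to judge from micrographs and bench observation. Your cells divide normally until you add the drug, and they are fixed an hour later. No impaired line is passaged, and any response within that hour is part of what you want to measure.

Give the control half the same volume of solvent, incubate both halves together, and fix them identically. Mount them gently and photograph randomly chosen fields at a magnification that fits whole filaments. With the sample names hidden, trace the midlines of a couple of hundred cells per sample.

For each replicate, divide the treated median length by the untreated median. Use the three cultures as your independent observations. Expect clearly longer cells with cephalexin, plot the two length distributions, and report the three ratios and their average as the effect of a 60-minute exposure.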